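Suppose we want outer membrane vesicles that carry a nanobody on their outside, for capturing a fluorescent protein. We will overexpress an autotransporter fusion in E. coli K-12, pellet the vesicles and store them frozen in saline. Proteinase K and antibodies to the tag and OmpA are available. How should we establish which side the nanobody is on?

Any digestion test assumes that the enzyme stays on its own side of a boundary. Enzymes frequently exceed their assignment, and what they remove unnoticed is then thought never to have been there. In serum-free heart tissue cultures, the protease used to collect cells probably also removes the coating that later cells need, making the tissue appear spent.

Here the unnoticed loss would be nanobody in the vesicle lumen. If the fusion or thawing makes vesicles leaky, that pool will be digested and assigned to the outside, overstating their capacity for capture.

In whole cells with troublesome fusions, about nine-tenths of OmpA can survive while nearly half of soluble SurA goes, so even a halved fusion band may mean no display. For vesicles this remains a suspicion, and needs checking directly.

Find a soluble periplasmic protein that the vesicles contain, trying SurA first. Divide one preparation into mock, protease, and protease plus detergent portions; the last should show that the marker is digestible. Stop with PMSF and blot. Call the nanobody exposed only if its loss without detergent clearly exceeds the marker's, and confirm by antibody labelling of unpermeabilised vesicles.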